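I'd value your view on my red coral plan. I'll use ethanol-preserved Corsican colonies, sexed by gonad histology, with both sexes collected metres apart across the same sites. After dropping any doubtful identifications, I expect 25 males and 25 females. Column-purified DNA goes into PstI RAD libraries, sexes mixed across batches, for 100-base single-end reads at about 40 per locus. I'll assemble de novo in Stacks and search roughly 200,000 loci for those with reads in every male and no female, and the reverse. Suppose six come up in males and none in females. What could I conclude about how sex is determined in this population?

With 200,000 loci screened, I first want to know how many would separate the sexes perfectly by luck. For a locus unrelated to sex, the most favourable case is that it is detected in half of all colonies. The probability of finding it in all 25 males and none of the 25 females is then one half to the fiftieth power, about one in 10^15. Across the whole screen, that gives roughly 2 × 10^-10 false markers. Relatedness could reduce the effective sample size, but it would have to fall to around nine independent colonies per sex before even one chance hit was expected. With both sexes collected together across the same sites, neither kinship nor local population structure plausibly does that. Nor should sequencing dropout, given about 40 reads per locus and mixed batches.

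I also wonder whether the sequences must belong to the coral, since a de novo assembly includes DNA from its associated microbes. However, a microbe would need to be consistently detectable in every male and absent from every neighbouring female. That is much less likely than a male-limited stretch of coral genome, and aligning the six sequences to coral assemblies would help confirm their origin.

I would conclude that this is strong evidence for genetic sex determination with male heterogamety, an XX/XY-type system, in this population. A ZW system would predict female-specific loci, and purely environmental determination would predict neither kind. Six loci out of so many suggest a small or weakly differentiated sex-linked region, although they could represent either Y-specific sequence or Y-linked PstI sites. They would not identify the determining gene, demonstrate visibly distinct sex chromosomes, or establish the system throughout the species' range. A useful extension would be to look for SNPs heterozygous in males and homozygous in females, then test the markers by PCR in additional sexed colonies.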